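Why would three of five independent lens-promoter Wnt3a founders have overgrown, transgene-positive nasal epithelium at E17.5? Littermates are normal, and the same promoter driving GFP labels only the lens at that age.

The promoter is probably active briefly in early nasal precursors, and Wnt3a keeps those cells in a state where it stays on. Lens and olfactory placodes arise from a shared Pax6-positive field, and both use Pax6 and Sox2, which drive many lens regulatory elements. GFP would fade as the nasal cells matured, while Wnt3a could maintain and expand them. A clean reporter at E17.5 therefore says little about earlier expression.

The next possibility is that the Wnt3a construct has its own nasal activity, through a different intron, retained backbone or high copy number. Compare the constructs, and rebuild in the exact GFP cassette if they differ. Insertion effects are unlikely in three independent founders, and Wnt3a acts at too short a range for spread from the lens to be a good explanation. If transgene-positive means Wnt3a antibody staining, however, confirm local transcription with a probe against the transgene's UTR.

The quickest discriminating experiment is to section GFP embryos at E9.5, E10.5 and E12.5, using anti-GFP or an in situ because native fluorescence misses weak expression. Nasal signal that later disappears supports the first explanation. If you see none, promoter-Cre with a Rosa26 reporter can catch briefer activity, and a negative trace would shift suspicion to the Wnt3a construct.

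On your existing sections, compare the transgene with Pax6, Sox2, Ki67, Axin2 and OMP. I would expect cycling, Wnt-responsive progenitors and fewer mature olfactory neurons. Check the two unaffected founders for lens expression and small nasal patches, as they may simply be silent or mosaic. If you can get both transgenes into one embryo, GFP in the overgrowth would show that Wnt3a sustains or induces promoter activity there.

For lens-only expression, move to a later promoter such as alphaA-crystallin, if that isn't already yours, or use doxycycline induction from about E12.5. Avoid using this promoter with constitutive Cre to activate Wnt3a, which would make any early nasal expression permanent.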